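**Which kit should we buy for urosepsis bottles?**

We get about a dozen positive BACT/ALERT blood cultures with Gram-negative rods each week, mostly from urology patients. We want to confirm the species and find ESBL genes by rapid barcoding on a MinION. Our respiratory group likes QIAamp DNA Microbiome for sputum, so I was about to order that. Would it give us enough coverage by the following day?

I would order QIAamp BiOstic Bacteremia instead. Your colleagues' kit depletes host cells, which pays off because sputum DNA is overwhelmingly human. In a positive bottle, expect nearer a third. Even at 40% human, the greatest possible improvement is 1/(1−0.4), or under 1.7-fold. Meanwhile, depleted broth can produce dilute, contaminated extracts that quickly exhaust a flow cell.

Feed 1–1.5 mL of unprocessed broth into the BiOstic protocol, which has its own inhibitor removal. Look at both absorbance ratios, especially A260/230. If that is less than 2.2, or A260/280 is less than 1.8, do a 1.8× AMPure XP cleanup, and pool only those that then pass. Use 200 ng per barcode, measured by fluorometry, and drop reads that map to the human genome.

With twelve samples, Enterobacterales should reach 25× coverage in roughly 15–20 hours, so next-day results are realistic, though susceptibility testing is still required. Some laboratories deplete successfully, and why others fail is unsettled. Try a few bottles first to confirm your own human fraction and pore lifetime.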